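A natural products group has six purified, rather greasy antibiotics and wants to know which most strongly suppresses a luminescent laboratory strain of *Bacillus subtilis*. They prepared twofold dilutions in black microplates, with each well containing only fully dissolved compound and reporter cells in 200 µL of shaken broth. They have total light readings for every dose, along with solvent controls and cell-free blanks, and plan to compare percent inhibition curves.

A well's reading is background plus the light from every cell. In an agar overlay, cells beyond a poorly diffusing antibiotic's reach add a glowing rim, masking inhibition elsewhere. A live producer can also dim the reporter through competition.

Here, dissolved compound reaches every cell and no second organism is present, so both terms vanish. Subtracting background leaves the reporter's response to the dose, and dividing by the control gives:

Percent inhibition = 100 × [1 − (sample − blank)/(solvent control − blank)].

Plot this against log concentration as planned, and compare the doses that halve the light.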